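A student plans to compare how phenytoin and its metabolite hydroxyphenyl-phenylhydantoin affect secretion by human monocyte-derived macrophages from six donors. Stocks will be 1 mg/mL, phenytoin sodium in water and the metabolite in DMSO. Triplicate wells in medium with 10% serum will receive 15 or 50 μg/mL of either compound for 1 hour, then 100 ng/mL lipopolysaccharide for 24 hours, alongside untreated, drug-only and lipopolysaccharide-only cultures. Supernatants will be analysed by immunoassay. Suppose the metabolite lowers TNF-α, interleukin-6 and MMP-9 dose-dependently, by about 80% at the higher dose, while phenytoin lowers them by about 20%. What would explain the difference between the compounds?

If the conclusion that the metabolite is more potent proved wrong, the fault would have to lie in something present in its wells and absent from the comparisons. The stocks supply one. Reaching 50 μg/mL from 1 mg/mL is a twentyfold dilution, giving 5% DMSO, while 15 μg/mL gives 1.5%. The phenytoin wells receive only water.

Macrophage experiments usually keep DMSO near 0.1%. At around 1–2% it can already suppress lipopolysaccharide-induced cytokines, and 5% for 25 hours is likely to cause strong suppression along with membrane stress and some cell death. That is ample to produce an 80% fall in all three proteins. Because the solvent rises in step with the compound, it also produces a convincing dose response.

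The planned controls could all look fine. Untreated and lipopolysaccharide-only wells contain no DMSO and would behave normally. Drug-only wells would release little TNF-α or interleukin-6 whether their cells were healthy or dying. None shows what DMSO does to stimulated cells, and all six donors would share the artefact.

Phenytoin might also partly precipitate when its sodium salt enters neutral medium, reducing exposure. At these concentrations, with serum binding some drug, that is probably minor beside the solvent imbalance.

The likeliest explanation for the difference is therefore DMSO, and any real effect of the metabolite cannot be separated from it in this design. The student should prepare both compounds at about 50 mg/mL in DMSO, using phenytoin free acid, check that they remain dissolved on dilution, and bring every well to 0.1% DMSO. Viability should be measured at 24 hours. Lipopolysaccharide with 1.5% and 5% DMSO alone would show how much of the original suppression the solvent reproduces. Only a difference that survives matched, low solvent concentrations should be attributed to the compounds.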